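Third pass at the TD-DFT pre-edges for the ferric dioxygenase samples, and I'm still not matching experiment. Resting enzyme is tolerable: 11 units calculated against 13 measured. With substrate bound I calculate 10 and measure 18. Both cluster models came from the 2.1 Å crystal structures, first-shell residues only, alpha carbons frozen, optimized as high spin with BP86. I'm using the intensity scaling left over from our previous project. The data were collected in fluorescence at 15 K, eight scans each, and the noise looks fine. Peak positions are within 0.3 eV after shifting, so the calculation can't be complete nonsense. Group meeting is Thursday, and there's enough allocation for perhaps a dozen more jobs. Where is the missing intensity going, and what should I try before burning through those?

My best bet is that your substrate-bound model has the wrong coordination. An area of 18 suggests five-coordinate iron with substantial 3d/4p mixing, while 10 looks nearer six-coordinate. Peak positions are much less sensitive to this, and rescaling can't fix a reversed trend.

In order of likelihood:

- You may have kept a ligand that leaves. If this is an intradiol enzyme, substrate binding normally displaces both hydroxide and the axial tyrosine. Inspect the electron density, then try models without the solvent and with the tyrosine protonated and detached.
- Substrate protonation may be wrong. Compare monoanion and dianion, since short, covalent bonds and asymmetric chelation affect intensity strongly.
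- The small cluster may have relaxed toward higher symmetry. Overlay it on the crystal structure, and restore second-shell hydrogen bonds if it has drifted.

Before submitting anything, confirm that your intensities include both dipole and quadrupole terms, compare first and last scans for photoreduction, and refit both pre-edges with identical backgrounds. Check the model distances against EXAFS if you have it.

Then spend six jobs optimizing three candidates and calculating their spectra. For Thursday, compare bound/resting ratios (1.4 measured, 0.9 calculated), which cancel the inherited scale factor. If the ratio comes right but both areas stay low, use the remaining jobs to recalibrate on known ferric complexes. Otherwise, enlarge the cluster.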